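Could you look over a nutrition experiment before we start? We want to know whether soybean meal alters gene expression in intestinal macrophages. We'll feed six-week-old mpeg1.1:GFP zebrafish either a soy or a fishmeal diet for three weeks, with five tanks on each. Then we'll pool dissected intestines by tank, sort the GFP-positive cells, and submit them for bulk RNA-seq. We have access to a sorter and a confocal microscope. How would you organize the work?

I'd build it around a pilot that identifies the sorted cells on each diet. In whole five-day gl22 larvae, GFP sorts include several populations besides macrophages, and some also seem to be labeled in adults. The extent in juvenile intestine isn't established, so treat it as something to test for. If soy draws other cells into your gate, their RNA could be mistaken for a macrophage response.

1. Write down an acceptance level before looking. I suggest 95% on both diets.
2. Get HCR in situ probes for *mfap4* to mark macrophages. For a separate channel, combine *mpx* for neutrophils, *cldnh* for metaphocytes, *hepacam2* for dendritic-like cells, *eomesa* and *gata3* for NK-like cells, and *col1a2* for skin/collagen cells. Make sure each works in intact larvae, then check them in your tissue.
3. Sort pilot intestines from both diets onto slides and stain them, keeping a no-probe slide for background.
4. Score the percentage of all cells that carry *mfap4* alone. This is the number that decides your route, although it says nothing about why other cells are present. If both diets pass, keep your present sort.
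5. If either fails, start by crossing in a red *mfap4* reporter and taking live singlets positive for both colors. Gate out neutrophils with a third color if you can. Whether this gives cleaner cells, and whether it sacrifices macrophage subsets, remains unsettled. Repeat the scoring and stain the GFP-only fraction to see what you're discarding.
6. Once a sort passes, lock its gates for all ten tanks, and follow the same markers in the sequencing data.

If breeding would take too long, single-cell RNA-seq is a reasonable alternative, though I can't say it beats a refined sort. You can enrich on GFP alone, assign identities from markers, and verify the relevant cells by HCR.

Commit to macrophage bulk libraries only when both diets pass. Failing that, take the single-cell route or present the work as a profile of mixed intestinal GFP-positive cells.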